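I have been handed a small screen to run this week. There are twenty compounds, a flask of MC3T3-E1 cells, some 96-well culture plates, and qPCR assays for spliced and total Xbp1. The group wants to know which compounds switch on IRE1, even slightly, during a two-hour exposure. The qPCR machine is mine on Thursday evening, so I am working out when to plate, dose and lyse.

I would ordinarily plate on Thursday morning, dose four hours later and lyse at six, but that would put every well at the peak of the splicing caused by replating itself. In these cells it accompanies spreading, is highest near 6 hours, and is gone by 24. qPCR counts those transcripts just as a gel does, so weak hits could vanish against my vehicle wells. Skipping trypsin will not prevent it. I will seed on Wednesday, allow a full 24 hours before dosing, and check my controls against subconfluent cells undisturbed for two days.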